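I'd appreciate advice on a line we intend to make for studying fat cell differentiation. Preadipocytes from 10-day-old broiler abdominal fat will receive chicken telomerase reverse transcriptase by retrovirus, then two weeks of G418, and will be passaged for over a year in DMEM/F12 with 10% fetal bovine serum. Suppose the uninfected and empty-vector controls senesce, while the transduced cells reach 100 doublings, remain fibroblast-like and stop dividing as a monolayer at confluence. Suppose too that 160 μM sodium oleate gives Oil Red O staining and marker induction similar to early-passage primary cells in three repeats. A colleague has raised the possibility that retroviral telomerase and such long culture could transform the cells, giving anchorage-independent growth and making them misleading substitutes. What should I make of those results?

Let's start with what transformation would require. Telomerase removes the barrier imposed by telomere shortening, but does not ordinarily disable growth controls by itself. Retroviral insertion or a year of selection could add further changes, so your colleague's mechanism is possible. For it to make the line misleading, though, altered cells would have to make up much of the culture and disturb the behaviour we want to study. We would then expect some piling up, foci, changed morphology or impaired differentiation. Instead, we have fibroblast-like cells that arrest as a monolayer and respond like early-passage primaries. The senescence of both controls also supports telomerase as the reason for their extended lifespan. None of this directly measures anchorage independence, but it makes substantial transformation unlikely.

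Next we should ask whether oleate could be giving us a false impression of differentiation. Many cell types store supplied fatty acid, so Oil Red O alone would be weak evidence. However, chicken preadipocytes normally depend on exogenous fatty acid for efficient differentiation, making oleate an appropriate inducer. We also have marker induction comparable to that of primary cells. Passive lipid loading would have to mimic that response as well, which is unlikely if the markers represent the usual adipogenic programme.

We can therefore read these results as evidence of an immortalized chicken preadipocyte line that retains contact inhibition and oleate-induced differentiation, and is a reasonable model for your purpose. We should bank it early, work within the passage range tested and confirm key discoveries in primary cells. If we want to state explicitly that it lacks anchorage-independent growth, we need a soft-agar assay with a positive control. I would expect that to be negative, and we needn't hold up the differentiation work for it.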